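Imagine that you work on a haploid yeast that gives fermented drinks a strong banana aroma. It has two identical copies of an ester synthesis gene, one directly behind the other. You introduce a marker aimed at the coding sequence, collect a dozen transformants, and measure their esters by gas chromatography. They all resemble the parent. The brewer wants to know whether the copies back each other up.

Find out where the marker landed in every transformant before you answer. You may feel that twelve colonies must cover both possibilities, but that assumes a fair coin. Recovery can be so lopsided that the copy making most of the aroma never appears among your knockouts.

So run two PCRs on each clone. Both use a primer in the marker. One partner sits outside the repeat, beside the first copy, and the other straddles the join leading into the second. Check as well that the repeat has not collapsed.

Suppose one copy is never hit in n independent clones. The 95% upper limit on its share is 1 − 0.05^(1/n), or about 22% for twelve. The true share could be zero, so further picking may never deliver it.

Ask about that copy another way. Fuse its upstream region to a reporter, compare it with the other copy's region and a promoterless control, and check growth. Stronger expression makes it a suspect, though only a knockout shows that it is required. The evidence for this skew is narrow and bacterial, so let your own mapping tell you whether it occurs in your yeast.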